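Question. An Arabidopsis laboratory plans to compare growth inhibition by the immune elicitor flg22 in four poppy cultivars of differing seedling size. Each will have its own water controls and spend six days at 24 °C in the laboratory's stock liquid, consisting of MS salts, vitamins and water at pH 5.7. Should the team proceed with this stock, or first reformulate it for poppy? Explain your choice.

Model answer. Unequal size is the obvious concern, but each cultivar will be scored against its own controls.

A subtler issue is that several candidates share conditions borrowed from another organism. Those poorly served by such conditions tend to be underrated. In this assay, the 1% sucrose customary for Arabidopsis can hide inhibition in poppy, possibly by offsetting the expense of defence, so responsive cultivars appear insensitive beside a working Arabidopsis control.

That requires sugar in the treatment liquid, however, and this stock contains only salts, vitamins and water. It is already a suitable medium for poppy.

The team should proceed, using 500 µL per well with 5 µM flg22 or water. They should weigh at least eight seedlings per treatment, repeat independently, and calculate each cultivar's percent inhibition as 100 × (1 − mean treated weight / mean control weight).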